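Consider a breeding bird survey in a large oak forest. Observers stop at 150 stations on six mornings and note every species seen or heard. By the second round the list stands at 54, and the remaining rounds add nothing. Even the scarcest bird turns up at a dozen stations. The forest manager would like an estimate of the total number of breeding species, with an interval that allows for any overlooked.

Append all-zero species histories and fit a data-augmented occupancy model, in which richness N is the sum of inclusion indicators. Use Beta(0.001, 1) for inclusion and normal priors with standard deviation 2.25 for logit-scale community means.

Such good data might seem to guarantee convergence. Yet in JAGS with this prior, nearly complete surveys produce the worst R-hat for N, from above 1.5 to infinity, because the indicators mix very slowly. Sparse surveys generally mix better but yield broad, often inflated estimates.

First gauge completeness. For occupancy ψ and detection probability p, a bird escapes this survey with probability [1 − ψ(1 − (1 − p)^6)]^150. Average this over the community distributions from a pilot fit.

If the result is near zero, do not count on extra iterations. Start chains with none, some and all of the unseen species included, since chains all resting at 54 can mimic precision. Inspect each trace of N, and judge the hyperparameters separately, as they often converge regardless. Give the manager the estimate together with an account of any persistent sticking.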